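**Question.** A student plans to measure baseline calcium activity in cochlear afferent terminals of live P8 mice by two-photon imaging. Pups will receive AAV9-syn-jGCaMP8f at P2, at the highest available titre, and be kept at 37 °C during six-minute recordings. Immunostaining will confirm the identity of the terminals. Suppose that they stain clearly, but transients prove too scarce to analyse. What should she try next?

**Model answer.** Her rate comes from picking brief signals out of the light from minute volumes. When light is scarce, noise conceals the smaller signals, so a low count may reflect poor detection.

Her terminals probably contain too little indicator. Staining doesn't exclude this, since antibodies can reveal amounts of protein inadequate for live imaging. This viral route yields rates about ten times below transgenic ones, and she could mistake an active cochlea for a quiet one. She cannot raise the titre further.

She should switch to NeuroD1-Cre with Cre-dependent GCaMP6f, or to Snap25-GCaMP6s, accepting an older sensor for the sake of sufficient expression. Keeping her six-minute recordings, she should pool terminals by hair cell and merge peaks within one second. If labelling was the problem, rates should approach 1.6 transients per minute per hair cell.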